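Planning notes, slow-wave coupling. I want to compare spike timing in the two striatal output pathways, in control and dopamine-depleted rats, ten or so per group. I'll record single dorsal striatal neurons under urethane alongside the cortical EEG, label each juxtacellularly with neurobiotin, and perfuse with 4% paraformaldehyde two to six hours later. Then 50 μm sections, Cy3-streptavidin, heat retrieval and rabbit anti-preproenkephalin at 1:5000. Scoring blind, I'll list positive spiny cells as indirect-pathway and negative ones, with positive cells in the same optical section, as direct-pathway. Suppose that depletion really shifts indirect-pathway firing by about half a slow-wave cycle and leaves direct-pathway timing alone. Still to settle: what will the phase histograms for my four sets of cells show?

Under urethane, spiny neurons of both pathways normally fire during cortically driven up states, around the active phase of the slow wave. The question is whether sorting the cells could distort the assumed departure from that pattern.

The main risk is that a missed indirect-pathway cell becomes a direct-pathway cell. This error need not cancel between groups, because dopamine depletion raises preproenkephalin expression. However, that makes misses likelier in controls, where both pathways share similar timing and misassignment changes little. In depleted rats, where it matters, staining should be strongest. Heat retrieval and positive neighbours in the same optical section also guard against poor detection and antibody penetration. If roughly 10% of the spikes in the depleted direct set came from misassigned cells, they would add a small opposite lobe. Erasing the main preference would require nearly half. Widespread false positives are similarly unlikely, since direct-pathway neurons express little of this precursor.

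Depletion also changes firing rates, and direct-pathway cells may become very quiet. Fewer spikes make histograms noisier and can inflate apparent locking strength, but do not systematically rotate the preferred phase by 180°. Normalising each cell's histogram, requiring a minimum spike count and using comparable slow-wave epochs with the same EEG polarity should keep the sets comparable.

The histograms should therefore show the real effect. Control direct, control indirect and depleted direct cells should all peak near the cortical active phase, defined here as 0°. Depleted indirect cells should peak near 180°, in the inactive phase, roughly half a second away for a 1 Hz rhythm. The depleted direct set may be the sparsest, but its peak should stay in place.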